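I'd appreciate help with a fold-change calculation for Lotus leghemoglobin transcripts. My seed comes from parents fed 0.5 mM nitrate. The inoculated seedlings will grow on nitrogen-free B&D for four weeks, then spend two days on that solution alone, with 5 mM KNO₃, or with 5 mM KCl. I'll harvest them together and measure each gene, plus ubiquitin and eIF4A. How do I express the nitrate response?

A hurried calculation can understate repression when the control nodules have themselves received a little nitrate. Yours will have received none, because the 0.5 mM feed goes only to the seed parents, so the ordinary calculation is right.

For each sample, subtract the mean Ct of your two stable references from the target Ct to get ΔCt. Subtract the untreated group's mean ΔCt to get ΔΔCt. With amplification efficiencies near 100%, relative expression is 2^(−ΔΔCt). Do likewise for KCl, and report both treatments against plain B&D.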